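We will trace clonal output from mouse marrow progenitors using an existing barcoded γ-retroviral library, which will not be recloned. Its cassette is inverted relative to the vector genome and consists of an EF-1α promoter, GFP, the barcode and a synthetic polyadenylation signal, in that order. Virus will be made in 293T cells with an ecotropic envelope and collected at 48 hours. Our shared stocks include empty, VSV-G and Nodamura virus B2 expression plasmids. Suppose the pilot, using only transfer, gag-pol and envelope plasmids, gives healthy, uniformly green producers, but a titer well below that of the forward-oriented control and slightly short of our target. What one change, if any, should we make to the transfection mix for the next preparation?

Picture the two transcripts made from this transfer plasmid. The vector promoter produces the genome in one direction, while EF-1α produces GFP message in the other. They are complementary over a kilobase or more, and both promoters are strong in 293T cells, so antisense RNA could plausibly match or exceed the genomes awaiting packaging.

Those two RNAs tolerate losses very differently. Each surviving message yields hundreds or thousands of stable GFP molecules, whereas each particle needs two intact genomes. Losing most of both could leave the cells green while cutting titer severalfold. Packaging takes hours, which gives pairing and double-stranded RNA processing ample time to compete.

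Other explanations fit less well. Uniform fluorescence argues against poor transfection, and healthy, bright cells argue against a wholesale translational shutdown, although some PKR activation remains possible. The synthetic polyadenylation signal is directional and should not truncate the genome from the opposite strand. The forward control shows that the packaging plasmids and the 48-hour harvest work.

Now consider what each stock could do. Empty plasmid offers no remedy. VSV-G changes entry and makes particles easier to concentrate, but it cannot restore missing genomes, and the ecotropic envelope already suits mouse progenitors. Nodamura B2 binds double-stranded RNA and shields it from Dicer, so it acts on the likely source of loss. Protected duplexes will not all become packageable genomes, so I would expect only partial recovery.

Partial recovery is all you need, however. If you are at seventy percent of target, a gain of one half clears it, even while remaining far below the forward control. The cost is a little extra DNA, and because the B2 plasmid lacks a packaging signal, its gene should not be appreciably transferred to the marrow cells.

Add the B2 plasmid at roughly a tenth to a fifth of the total DNA, keeping the three existing plasmid amounts unchanged and scaling the reagent to match. Titer that preparation on mouse cells beside one small well made with empty plasmid in its place. I am fairly confident that this is the best single change, and moderately confident that it will close your gap.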